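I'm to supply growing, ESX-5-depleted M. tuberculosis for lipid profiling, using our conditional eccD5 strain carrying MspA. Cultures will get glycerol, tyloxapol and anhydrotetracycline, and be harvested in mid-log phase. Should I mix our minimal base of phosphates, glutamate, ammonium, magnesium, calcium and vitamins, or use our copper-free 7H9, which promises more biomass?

I'd be putting an unselective channel into cells that already have a weakness. Such a channel admits more than food, and an impaired cell may struggle with ingredients that healthy ones tolerate. Here MspA probably lets in metals that cells short of ESX-5 can't detoxify. I could end up profiling stalled cells and blaming every lipid change on lost secretion.

Doesn't dropping copper cover that? No: the roughly 3.5 µM zinc in 7H9 inhibits this kind of strain by itself, although the iron doesn't. Even my unrepressed reference could lag, and wild type with MspA would grow normally and warn me of nothing.

So I'll use the minimal base for every sample, with neither copper nor zinc added, and allow for slower growth. If the yield is too poor, I'll restore only ferric ammonium citrate, at 40 mg/L.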